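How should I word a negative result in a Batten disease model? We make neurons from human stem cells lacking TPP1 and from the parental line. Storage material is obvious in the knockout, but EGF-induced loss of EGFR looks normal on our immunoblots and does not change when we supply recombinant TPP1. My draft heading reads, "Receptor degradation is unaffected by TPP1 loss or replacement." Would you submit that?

Change "Receptor" to "EGFR" and the heading fits your data. Receptors reach lysosomes by different routes, and a diseased neuron can dispose of one while retaining another. Your enzyme also had nothing to correct in a readout that was already normal.

To go further, add the coxsackievirus and adenovirus receptor (CAR), which uses lipid rafts for entry. Keep working in neurons, since progenitors can conceal the defect, and include parental, knockout and treated knockout cultures. Bind recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, then chase in ligand-free medium at 37°C. Sample at 0, 0.5 and 2 hours, adjusting until parental neurons clearly lose CAR. Divide each CAR/actin ratio by its starting value and multiply by 100.

Persistent CAR alongside normal EGFR loss indicates a cargo-selective defect, and renewed CAR loss with TPP1 indicates rescue. Surface labeling and LAMP1 staining can help locate the block. The precedent is narrow and involves another disease, so let these blots decide your heading.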